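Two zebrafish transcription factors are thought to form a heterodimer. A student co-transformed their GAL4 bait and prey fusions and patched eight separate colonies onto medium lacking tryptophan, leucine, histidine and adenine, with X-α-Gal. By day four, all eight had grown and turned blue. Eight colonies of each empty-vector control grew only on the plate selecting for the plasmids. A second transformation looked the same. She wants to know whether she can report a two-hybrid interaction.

The answer follows from treating each colony as one draw that activates the reporters with probability p. A sample of n colonies contains no responder with probability (1 − p)^n. For a real interaction with p around 0.05–0.20, a small sample is often blank, which is why negative or sporadic results call for 50–100 individually scored colonies.

Here, however, every colony responded. The probability of that outcome is p^n, and even at p = 0.20 it is only 0.20^8, or about three in a million. This pair clearly has a high responding fraction.

What remains is to separate the signal from background. Eight of eight against zero of eight gives a two-sided Fisher's exact P of 2/12,870, or about 0.0002, for each control. The controls were viable, so their failure on reporter medium is meaningful, and the pattern recurred independently.

She should report the interaction with the counts she has, and needs no larger sample. The counts support a positive call in yeast, although they do not measure affinity.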